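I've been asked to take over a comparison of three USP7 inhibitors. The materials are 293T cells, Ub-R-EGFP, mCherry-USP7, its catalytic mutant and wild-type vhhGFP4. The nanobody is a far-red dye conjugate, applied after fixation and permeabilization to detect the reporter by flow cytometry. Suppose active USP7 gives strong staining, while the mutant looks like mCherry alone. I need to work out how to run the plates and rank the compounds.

Seeing vhhGFP4 beside USP7 makes me check how they meet. When they are expressed as one protein, tight binding to this reporter lets even dead USP7 stabilize it, and potent inhibitors can seem nearly inactive. That arrangement calls for the weaker R35Q nanobody.

Here the nanobody is a stain. It isn't attached to the enzyme, and it arrives after fixation has stopped reporter turnover, so it cannot protect anything from degradation. In the living cells USP7 is free, and it gives a good signal that its dead mutant lacks. I have no reason to add a tether or change the stain.

That leaves an ordinary dose-response experiment.

1. I'll cotransfect the reporter with active USP7, the catalytic mutant or mCherry alone. Some cells will stay untransfected to show background staining.
2. I'll treat duplicate wells with a dilution series of each compound for at least 16 hours. Every plate will include vehicle and 10 μM FT671 as references.
3. At 24 hours after transfection, I'll fix, permeabilize and stain all samples together, using the same nanobody concentration and washes.
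4. I'll gate single cells and bin them logarithmically by mCherry, so that differences in enzyme expression don't pass for drug effects.
5. For each well, I'll fit a four-parameter curve of reporter staining against mCherry and find where it crosses a threshold set from stained, untransfected cells. Inhibition should push that crossing toward higher mCherry.
6. Within one shared mCherry range, I'll plot staining against dose, scaled between the vehicle-treated active enzyme and the mutant.

I'll keep the reagents as supplied and rank the three compounds by the concentration that halves that signal.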